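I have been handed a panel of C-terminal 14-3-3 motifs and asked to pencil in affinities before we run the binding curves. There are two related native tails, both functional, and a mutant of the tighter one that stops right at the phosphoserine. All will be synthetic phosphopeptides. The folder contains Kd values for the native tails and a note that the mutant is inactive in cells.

My first impulse is to write "no binding" for the mutant. But what did the cells actually report? They had to put the phosphate on and keep it there, and the missing residue probably helps the kinase too. Their occupancy goes as f × P/(Kd + P), with f the phosphorylated fraction and P the available partner. My peptide arrives with f already at one.

So I will write down 3 to 25 times its own parent's Kd. If that puts it ahead of the weaker native tail, I should leave it there. Being intact does not guarantee tighter binding. The range comes from little evidence, so the curves must settle it.

I will use 10 nM labelled peptide, gamma from 1 nM to 100 µM, and an unphosphorylated control, then fit a single-site curve.

The job also needs a phosphorylation measurement that nobody requested. I will run a short kinase reaction and a phosphate-affinity gel of cell extracts, including phosphatase-treated and serine-to-alanine lanes. If the mutant matches or beats the working tail, I cannot blame affinity alone.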